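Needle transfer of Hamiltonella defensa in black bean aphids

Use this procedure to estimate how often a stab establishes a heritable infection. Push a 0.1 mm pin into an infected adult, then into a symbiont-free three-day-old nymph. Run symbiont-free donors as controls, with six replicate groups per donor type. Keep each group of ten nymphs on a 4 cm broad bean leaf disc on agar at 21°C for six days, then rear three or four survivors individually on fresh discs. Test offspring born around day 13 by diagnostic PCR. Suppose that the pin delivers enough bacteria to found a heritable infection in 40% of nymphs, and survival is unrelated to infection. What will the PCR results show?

The nymphs share a disc for six days, so could infected ones pass the symbiont to their neighbours through the leaf? To inflate the estimate, bacteria from a tiny, recent inoculum would have to multiply, enter the plant, survive ingestion, cross another aphid's gut and reach its embryos within the test period. Hamiltonella is mainly inherited maternally, and this route should be negligible beside direct inoculation.

Expect offspring from about 40% of the tested recipients to be positive, and the controls to be negative. With 18 to 24 recipients tested per donor type, that means roughly 7 to 10 positive families, with a standard error of about 10 to 12 percentage points.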